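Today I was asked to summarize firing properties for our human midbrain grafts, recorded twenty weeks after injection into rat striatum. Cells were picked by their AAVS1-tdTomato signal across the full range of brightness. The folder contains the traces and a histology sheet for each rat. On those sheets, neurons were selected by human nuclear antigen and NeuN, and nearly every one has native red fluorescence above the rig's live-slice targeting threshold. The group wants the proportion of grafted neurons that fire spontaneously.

Do the red cells stand for the whole neuronal population? They would not if many neurons had turned the reporter off while maturing, which can happen even at AAVS1 and could make a graft seem less developed. Here, though, neurons found by independent markers were almost all bright enough to patch at the age we recorded. There is no sizable hidden group to account for.

I will do the ordinary analysis, calculating the spontaneously firing proportion in each rat and presenting the mean with a confidence interval across rats.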